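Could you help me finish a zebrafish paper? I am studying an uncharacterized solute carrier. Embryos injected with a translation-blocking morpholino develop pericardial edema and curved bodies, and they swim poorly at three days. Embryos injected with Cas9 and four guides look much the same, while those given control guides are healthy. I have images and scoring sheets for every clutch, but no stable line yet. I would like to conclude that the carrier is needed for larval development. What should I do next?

Raise germline mutants before drawing that conclusion. Edema and curvature follow many unrelated insults, so your two treatments could be causing similar artifacts. Healthy controls say nothing about your particular guides.

Cross carriers of two sequenced null alleles and score their offspring identically, removing any maternal contribution if necessary. If mutants share the defects, claim a requirement, ideally with rescue. If they look normal, inject each reagent separately into nulls and wild types. Compensation predicts protected nulls, whereas defects that persist without a functional target expose an artifact. Meanwhile, report only that the reagents produced these defects.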